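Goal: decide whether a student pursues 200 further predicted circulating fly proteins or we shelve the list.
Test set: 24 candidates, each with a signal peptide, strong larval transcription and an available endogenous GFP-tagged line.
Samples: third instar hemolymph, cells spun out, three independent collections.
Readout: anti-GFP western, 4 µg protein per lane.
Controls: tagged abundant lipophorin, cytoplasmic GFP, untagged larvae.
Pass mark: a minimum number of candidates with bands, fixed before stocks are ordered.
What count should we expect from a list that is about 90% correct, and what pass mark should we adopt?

Ninety percent of 24 is about 22, which would suggest a pass mark near 19. That arithmetic, however, assumes that every protein which circulates produces a band. How much hemolymph is actually in a lane?

Third instar hemolymph contains tens of micrograms of protein per microlitre, much of it larval serum proteins and lipophorin. A 4 µg load therefore represents something like a tenth of a microlitre. If the blot detects 10 to 100 pg of a fusion, the protein must circulate at roughly 0.1 to 1 µg per millilitre. These are rough figures, but they put abundant carriers within reach and many signalling proteins below it.

Does strong transcription close the gap? It helps, but a transcript can be abundant in a small tissue, and its product may be cleared quickly, released only on demand or cleaved from its tag. The signal peptide says nothing about concentration.

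Nor do the controls measure this loss. Cytoplasmic GFP reports cell leakage, untagged larvae reveal nonspecific bands, and lipophorin shows that an exceptionally abundant protein is visible. Three collections establish repeatability, but a protein below the detection limit will be missed three times.

The expected count is thus about 21.6 multiplied by an unknown detection rate. At 80% detection it is about 17, and at 30% it is six or seven. An excellent list could look like a poor one, so no defensible pass mark follows from the present design.

Before ordering candidate stocks, I would run the same blot on about a dozen endogenously tagged proteins already known to circulate, chosen to resemble the candidates in transcript level without favouring famously abundant ones. If most appear, set the mark from that fraction, allowing for uncertainty in both small samples. Nine of twelve, for example, would predict about 16 bands and support a mark near 11. If only half or fewer appear, replace this western with a more sensitive readout, such as GFP capture from a larger hemolymph volume. Fix no pass mark, and shelve nothing, until that calibration is in hand.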